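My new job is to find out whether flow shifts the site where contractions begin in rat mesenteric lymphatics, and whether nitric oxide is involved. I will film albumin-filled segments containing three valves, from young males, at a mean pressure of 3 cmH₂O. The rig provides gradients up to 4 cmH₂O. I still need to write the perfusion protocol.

The strength of my stimulus has been set by the equipment, with no reference to what the specimen needs. An input that is merely too small can make a real ability vanish. Some hydrogen-using enzymes stay unstained on gels in dilute hydrogen yet show up in the pure gas, probably because they need more than their neighbours.

My equivalent of dilute gas is probably the weak shear in a long vessel. I could decide that flow leaves the pacemaker alone without ever having stimulated the wall adequately.

At these gradients, plain albumin saline rarely gives inhibition with three or four valves, though it usually does with two. I need the length, so I will put 1 mM L-arginine in the tubing, pipettes and lumen, expect most vessels to slow, and label the responses enhanced. That supplement often outcompetes 100 µM L-NAME. For blockade I will use other, unsupplemented vessels, treated for 20–30 minutes: three-valve ones to compare initiation sites with the enhanced group, and two-valve ones, tested before and after, to check that native flow inhibition needs nitric oxide.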